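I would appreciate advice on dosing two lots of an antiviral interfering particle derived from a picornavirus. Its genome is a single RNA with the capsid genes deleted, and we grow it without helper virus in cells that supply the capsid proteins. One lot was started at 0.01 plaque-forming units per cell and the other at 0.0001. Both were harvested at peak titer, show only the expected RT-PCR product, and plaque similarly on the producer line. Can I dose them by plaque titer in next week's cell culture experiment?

Yes, you can dose by plaque titer. That count becomes misleading when the interfering RNA is a separate segment whose function the producer cells replace. Particles missing that segment can then multiply, particularly after a very small inoculum, and give normal titers with weak antiviral activity.

Your particle has just one RNA. The interfering molecule also encodes the replication machinery, so a particle without it has no genome and cannot start a plaque. Supplying capsid proteins does not change that. The difference in starting multiplicity therefore gives you no reason to suspect a hidden population of plaque formers lacking the RNA.

1. Titrate thawed aliquots of both lots side by side on the producer line, with replicates, because plaque counts are noisy.
2. Calculate each volume as the desired plaque-forming units per cell, multiplied by the cell number and divided by the titer.
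3. Bring the doses to the same final volume with medium.
4. Run the experiment as planned, with your normal untreated and challenge-only controls.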